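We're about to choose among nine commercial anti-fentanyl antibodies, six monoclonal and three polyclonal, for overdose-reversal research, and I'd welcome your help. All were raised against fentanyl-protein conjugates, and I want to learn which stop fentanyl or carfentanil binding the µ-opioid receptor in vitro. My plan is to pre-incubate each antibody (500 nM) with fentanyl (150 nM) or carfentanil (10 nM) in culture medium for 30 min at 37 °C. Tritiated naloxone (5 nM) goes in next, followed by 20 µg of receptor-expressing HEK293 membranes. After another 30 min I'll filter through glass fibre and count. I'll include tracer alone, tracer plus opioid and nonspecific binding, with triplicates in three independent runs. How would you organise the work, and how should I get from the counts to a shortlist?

An antibody that sequesters opioid frees receptors for naloxone, so neutralisation raises the counts. Capture of the tracer could mask this, but at 500 nM antibody it would require roughly micromolar or tighter affinity for naloxone. Naloxone's fused morphinan skeleton is very different from fentanyl's anilidopiperidine, so that is unlikely, as is receptor obstruction by an anti-hapten antibody. Antibody-plus-tracer wells without opioid would confirm this cheaply.

Binding capacity also deserves a check. A monoclonal supplies about 1,000 nM sites, comfortably above either drug. A polyclonal sold as total IgG may contain only a few percent specific antibody, too little for 150 nM fentanyl. A weak result would then describe that preparation without proving poor affinity.

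The design is suitable as planned. First confirm that each opioid displaces most specific binding in this medium and that under about 10% of the tracer is bound. Put all controls on every plate, define nonspecific binding with about 10 µM unlabelled naloxone, stagger additions to equalise incubation, and wash filters quickly with cold buffer.

For each drug and run, calculate percentage restoration as 100 × (antibody-plus-opioid counts − opioid counts) / (tracer-alone counts − opioid counts). Nonspecific binding cancels in this ratio. Zero means no protection and 100 means complete protection.

Rank the two drugs separately, since recognition of fentanyl does not guarantee recognition of carfentanil. Shortlist antibodies with consistently high restoration, for example above 50% in all three runs, favouring those active against both. Titrate these to separate ties, then test addition after the opioid, which better represents reversal.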